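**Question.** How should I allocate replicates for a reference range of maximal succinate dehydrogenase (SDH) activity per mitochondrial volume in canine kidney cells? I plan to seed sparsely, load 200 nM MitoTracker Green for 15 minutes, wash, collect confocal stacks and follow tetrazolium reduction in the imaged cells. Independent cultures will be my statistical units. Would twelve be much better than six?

**Best answer.** The standard worry is counting cells as independent replicates, but you already avoid that. Look instead at what all your replicates share: a probe inside the organelle whose normal function you want. If a probe shifts function, replication only makes the shifted value more precise. Neuroscientists meet this with slow calcium indicators, which, when strongly expressed, make certain mouse neurons more excitable while reporting their activity.

Your equivalent is the dye. I suspect that it would pull the whole range down, making healthy unstained cells look unusually active.

In human airway smooth muscle, your loading lowers maximal SDH activity despite extensive washing and an artificial electron carrier, whereas matrix-targeted GFP has no detectable effect. Kidney cells need their own check, so spend your first cultures on unlabelled, dye-loaded and GFP-labelled sisters, with 20–30 cells each. Allow 24 hours for transduction. If imaged GFP cells match the unlabelled ones, adopt GFP and use its between-culture variation to choose six or twelve. Exclude dye-based values from the range, especially as GFP also gives higher volume densities.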